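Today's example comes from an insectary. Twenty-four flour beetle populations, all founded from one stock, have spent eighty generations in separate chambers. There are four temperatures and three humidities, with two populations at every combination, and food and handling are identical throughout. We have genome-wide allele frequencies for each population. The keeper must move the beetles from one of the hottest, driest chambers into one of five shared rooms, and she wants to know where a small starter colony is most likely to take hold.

We will rank the rooms by geometric genomic offset, so we need SNP effect sizes from a latent factor mixed model. Can we fit both variables together?

Recall when that goes wrong. With few populations and correlated variables, a joint model struggles to divide the effects among them. Its coefficients can become so noisy that you do better fitting each variable alone and stacking the results.

Now look at the chambers. Every temperature occurs equally often with every humidity, so their correlation is zero. The model can tell their effects apart, and the usual joint fit is the right choice.

Standardize both variables, and put the rooms on the same scale. Choose K from a genetic principal component analysis. With frequencies in Y and environments in X, run `B <- lfmm2(Y, X, K=K, effect.sizes=TRUE)@B` in R's LEA package. For each room, calculate dᵀBᵀBd/L, where d holds its differences from the home chamber and L counts the SNPs. Recommend the room with the lowest value, remembering that this number is no probability of success.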